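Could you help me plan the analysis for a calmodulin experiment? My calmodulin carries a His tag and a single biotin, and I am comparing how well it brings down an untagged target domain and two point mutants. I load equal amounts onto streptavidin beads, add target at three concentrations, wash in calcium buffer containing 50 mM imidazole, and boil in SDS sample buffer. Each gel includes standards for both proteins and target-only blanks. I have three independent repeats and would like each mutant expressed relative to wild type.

A bait band is a fair loading control as long as its recovery does not depend on what binds to it. That condition can fail on nickel or cobalt beads, where imidazole competes with the His tag and a bound partner may help the bait hold on. Your calmodulin is anchored through biotin and streptavidin, which these washes do not loosen. You can therefore normalize in the usual way.

1. Convert the target and calmodulin bands to pmol using their respective standards, staying within the linear range.
2. Subtract the matching target-only blank from each target value.
3. Divide the remainder by the calmodulin recovered in that lane. This helps correct for lost beads and uneven loading.
4. Divide each mutant's ratio by the wild-type ratio at the same concentration.
5. Do this within each repeat, and show the three values with their mean.

Present the concentrations separately, since a saturating dose can hide a modest defect. Label the result as relative binding under your conditions, because washed beads do not give you an equilibrium affinity.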